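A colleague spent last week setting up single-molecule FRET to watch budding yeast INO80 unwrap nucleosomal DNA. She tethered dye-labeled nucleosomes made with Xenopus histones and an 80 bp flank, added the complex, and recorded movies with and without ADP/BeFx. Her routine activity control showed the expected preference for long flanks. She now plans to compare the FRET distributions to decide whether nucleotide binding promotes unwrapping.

These movies can only answer the question for frog nucleosomes, on which yeast INO80 probably lingers in a ground state. Sliding is roughly 45-fold slower there than on yeast nucleosomes, and the extra unwrapping that accompanies the analog can be missed. Her control offers no protection, since flank preference survives with either histone source.

She should rebuild the substrate with yeast H2A, H2B and H3. Xenopus H4 can stay, as it alters rates by twofold at most. Changing only the dimers or only H3 would leave a penalty of about sevenfold.

Before returning to the microscope, she should compare sliding on both substrates using the same DNA, 40 nM enzyme and 10 nM nucleosomes. Working at 10°C will make the faster reaction easier to sample. She can then record the yeast nucleosomes with and without analog, keeping the dye positions unchanged.

If her present distributions overlap, she should write that no change was detected on Xenopus nucleosomes. Even a clear shift on yeast nucleosomes would only correlate unwrapping with faster sliding.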